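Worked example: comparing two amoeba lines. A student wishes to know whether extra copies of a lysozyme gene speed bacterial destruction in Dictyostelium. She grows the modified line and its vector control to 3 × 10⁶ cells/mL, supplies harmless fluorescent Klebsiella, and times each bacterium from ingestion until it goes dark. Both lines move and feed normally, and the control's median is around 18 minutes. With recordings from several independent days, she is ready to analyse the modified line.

Rejecting these recordings as too insensitive would waste sound data. Acceleration is hard to see when controls finish within about five minutes, as sparsely grown cells do. This control takes around 18, so no further slowing is needed.

Proceed with the standard analysis. Construct Kaplan–Meier curves from ingestion, censoring bacteria still fluorescent when last seen. For each day, divide the control's area under the curve over 0–75 minutes by the modified line's, and multiply by 100. With days as replicates, values reliably above 100 indicate faster destruction at this density.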